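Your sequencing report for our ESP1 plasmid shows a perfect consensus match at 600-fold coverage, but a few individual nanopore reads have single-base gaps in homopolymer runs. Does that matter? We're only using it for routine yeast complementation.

No, it doesn't matter, and you can go ahead with the plasmid. Single-base gaps in homopolymers are a characteristic nanopore error, because the current changes little as identical bases pass through the pore and the basecaller sometimes miscounts them. A few such reads against a perfect consensus at 600-fold coverage are what you would expect from a correct plasmid.

There is no need to resequence or pick another clone. Transform with this prep, include the matching empty vector as usual, and keep a glycerol stock of the sequenced clone.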